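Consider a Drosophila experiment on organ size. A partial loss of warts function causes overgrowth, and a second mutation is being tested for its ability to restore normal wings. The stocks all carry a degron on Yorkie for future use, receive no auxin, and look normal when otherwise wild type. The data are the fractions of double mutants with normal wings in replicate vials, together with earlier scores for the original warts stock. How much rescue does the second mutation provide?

The customary estimate subtracts the original mutant's score from the double mutant's, which silently assigns the tag an effect of zero.

Let R(g, x) be the fraction of normal wings for genotype g at Yorkie abundance x. Set untagged abundance to 1 and tagged abundance to f. Even without auxin or TIR1, f can be around 0.1, although many tags leave it near 1. With S for the warts mutant and D for the double, the customary estimate expands to:

R(D, f) − R(S, 1) = [R(D, f) − R(S, f)] + [R(S, f) − R(S, 1)].

The first bracket is the second mutation's effect in tagged flies. The second is suppression by the tag. Wild type appears in neither, so its healthy appearance constrains neither. Tagging every stock isolates the first bracket, but only at abundance f, where the mutation may act differently.

Therefore, measure f in stage-matched tissue with an anti-Yorkie antibody, and score S and D in both backgrounds across independent crosses. Credit the mutation with rescue on its own when R(D, 1) − R(S, 1) is reliably positive.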